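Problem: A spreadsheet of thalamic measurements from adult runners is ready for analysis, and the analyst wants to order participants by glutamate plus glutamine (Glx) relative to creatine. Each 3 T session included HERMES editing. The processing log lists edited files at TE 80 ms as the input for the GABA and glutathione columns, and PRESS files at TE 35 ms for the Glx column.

Confirm which acquisition supplied Glx. Here the log shows short-TE PRESS, so inspect the fits as usual and rank the runners.

Ranking would be doubtful had that column come from HERMES. Adult Glx from its sum spectrum tends to have a larger coefficient of variation than Glx from its GABA difference spectrum, and may depend on linewidth. Both can reorder people relative to PRESS, which no scaling factor repairs. Findings differ among laboratories, so test agreement locally before any such substitution. This spreadsheet involves none and needs no change.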